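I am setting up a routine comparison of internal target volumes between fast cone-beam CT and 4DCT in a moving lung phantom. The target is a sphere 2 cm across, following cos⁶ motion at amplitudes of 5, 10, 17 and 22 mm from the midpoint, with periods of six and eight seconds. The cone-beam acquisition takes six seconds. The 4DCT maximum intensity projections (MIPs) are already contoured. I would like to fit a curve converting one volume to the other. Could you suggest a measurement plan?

Your two largest amplitudes carry an exhale-weighted target well beyond its own diameter during a very short scan. Positions away from exhale will appear in only a few projections, leaving distorted traces that you cannot contour. Expect two regimes with a sudden drop between them. A smooth conversion curve would hide that drop, and very different motions would share the same cone-beam volume.

First, compute V = πd³/6, which is 4.2 cc, and the swept volume V + πd²A/2 for each amplitude A. Your MIPs should approach 7.3, 10.5, 14.9 and 18.0 cc.

Second, and most importantly, predict each regime separately. At 5 and 10 mm, the fast scan should agree with the MIP. From 15 mm, it should level off near 1.2V, so both 17 and 22 mm should yield about 5 cc, a third of the envelope or less. Scan 11 through 15 mm in small steps to find the change.

Third, hold the waveform and settings constant. Sinusoidal or hysteresis motion loses only about a fifth at 15 mm. For cos⁶, neither another reconstruction algorithm nor another period from four to eight seconds prevents collapse, and metal artifact reduction may trigger it at your 10 mm point.

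Fourth, apply a −600 HU threshold throughout, and delete artifacts manually under an unchanging lung window.

Fifth, acquire the eight-second cases several times. Each scan misses part of that cycle, so volumes may scatter by a few cc.

Finally, register on the phantom's stationary body. Dice overlap near 0.8 suggests a complete envelope, while 0.5 or below suggests collapse, however solid the object looks. Confirm with 60-second scans. These should land within about 1 cc of the MIP up to 20 mm, but recovery at 22 mm needs checking.

The basis for these expectations is narrow: one scanner model, one target size and regular motion. Repeat the amplitude sweep if you change spheres, and do not assume that it transfers to patients or soft tissue.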